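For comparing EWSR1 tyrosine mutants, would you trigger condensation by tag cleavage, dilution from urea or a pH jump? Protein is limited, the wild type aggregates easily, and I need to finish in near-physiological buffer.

I'd use tag cleavage, with an MBP fusion and TEV protease. It keeps the wild type soluble until the experiment starts and lets every variant finish in the same buffer without residual denaturant.

Spin the stocks just before use, then set up sealed 10 to 20 µL reactions in 20 mM HEPES pH 7.4, 150 mM NaCl and 1 mM DTT. Start with twofold steps from about 1 to 32 µM, going higher for mutants that stay clear overnight. Use roughly one TEV per 10 to 20 substrate molecules and image the same wells at fixed times, such as 1, 4, 12 and 24 hours. Weakened mutants may need many hours after cleavage to condense, so early scoring can exaggerate their defects. Compare all variants at one time, once thresholds stop falling, and check that you still have round droplets rather than aggregates, especially for wild type. Confirm comparable cleavage on a gel, since slow cutting can masquerade as weak condensation. Calculate each mutant's extinction coefficient separately, because removing tyrosines lowers A280.

Dilution from urea is the better choice if the fusion aggregates anyway, cleavage is uneven or you need a sharp start for kinetics. It requires concentrated stocks, and a fiftyfold dilution from 8 M still leaves 160 mM urea, so match that in every sample.

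I'd put the pH jump last. It is fast and needs little dilution, but holding the protein at high pH relies partly on ionizing tyrosines, the very residues you're varying, and prolonged exposure can damage it.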